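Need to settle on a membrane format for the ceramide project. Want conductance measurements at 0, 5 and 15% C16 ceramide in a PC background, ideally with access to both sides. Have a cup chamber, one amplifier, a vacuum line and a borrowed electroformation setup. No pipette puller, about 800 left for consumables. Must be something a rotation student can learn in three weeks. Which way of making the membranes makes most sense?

I would use folded (Montal-Mueller) bilayers. They give access to both sides, need no puller and can be learned in three weeks. Painting is easier, but C16 ceramide dissolves poorly in decane and may stay in the annulus, leaving your 5 and 15% membranes with unknown compositions.

The cup wall is probably too thick for folding, so have a workshop make two PTFE half-chambers clamping a 25 µm PTFE film with an 80 to 120 µm hole. The hole can be sparked, or you can ask a bilayer lab for spare films. Allow roughly 350 for lipids, 150 for solvents and film, and the rest for the chamber, but get that quote first.

Mix POPC and ceramide in chloroform/methanol, dry under vacuum, and redissolve at about 2 to 5 mg/mL in 9:1 hexane/ethanol, checking that it is clear. Pretreat the hole with 1% hexadecane in pentane. With buffer below the hole, spread 5 to 10 µL per side, wait fifteen minutes, then raise each level slowly. Use 150 mM KCl with 10 mM HEPES at pH 7.4, and accept membranes near 0.7 to 0.9 µF/cm² after subtracting stray capacitance.

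Have the student spend week one on plain PC, week two on gramicidin in a separate chamber if possible, and week three on ceramide. Aim eventually for at least five membranes per composition, interleaved across days. Hold the temperature constant, because ceramide forms gel domains, especially at 15%, and expect more breakage there. Record lifetimes too, since bare conductance may be below your detection limit.

If you cannot get a chamber made, try delivering the lipid to your cup from water, so it need not dissolve in decane. Hydrate each mixed film hot to 30 mM and vacuum dry 5 µL over the aperture for an hour. Fill the cup, press on its top to unplug the hole, fill the other side and reseal with a brush dipped in plain decane. Ceramide incorporation this way is unproven, so make all three compositions identically and look for a graded change in gramicidin lifetime before trusting a null result.

Droplet interface bilayers formed from liposomes in hexadecane are also cheap and easy, though exchanging solutions is awkward and ceramide can partition into the oil. Painting in your cup is adequate for a pilot with ceramide added from ethanol, but gives no defined mole fraction. Keep the electroformation setup for imaging domains, since recording from those vesicles would need pipettes or chips.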